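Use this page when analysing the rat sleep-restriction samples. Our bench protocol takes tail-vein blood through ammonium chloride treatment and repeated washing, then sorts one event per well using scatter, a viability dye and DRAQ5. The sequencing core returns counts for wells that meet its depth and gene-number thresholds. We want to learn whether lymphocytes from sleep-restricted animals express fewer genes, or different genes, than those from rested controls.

The DRAQ5 gate proves that a nucleus is present, but it cannot exclude an accompanying red cell. That passenger supplies globin while the lymphocyte supplies enough genes to pass filtering.

1. Calculate each well's average log(counts per million + 1) over the annotated adult rat alpha- and beta-globin genes, and note their share of all counts. Washing does not make positives rare. Something like 40% is plausible, though this is a tentative mouse figure that you must check.
2. Draw histograms and split the score at troughs where they exist, leaving it continuous otherwise. Treat the resulting tiers as categories, since red-cell maturity could explain them as well as cell number.
3. Preserve wells with convincing lymphocyte markers and sufficient remaining depth, because globin alone does not make them erythroid.
4. Fit both expression and detected-gene number with tier as a covariate, accounting for animal. Otherwise, reads lost to globin could masquerade as genes silenced by sleep loss.
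5. Compare tier frequencies across rats, plates, groups and clusters, then repeat the tests in globin-free wells. A real effect should persist there.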